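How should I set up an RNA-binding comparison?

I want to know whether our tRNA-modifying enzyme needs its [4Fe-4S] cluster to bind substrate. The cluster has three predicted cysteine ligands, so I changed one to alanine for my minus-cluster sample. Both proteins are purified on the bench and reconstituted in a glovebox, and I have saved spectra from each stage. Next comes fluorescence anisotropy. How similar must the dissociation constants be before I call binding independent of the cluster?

No degree of similarity will show that until you know your variant lacks the cluster. Excess iron and sulfide can load a site that has only two of its three cysteines, sometimes giving almost full absorbance and around two-thirds of normal turnover. You could get matching binding curves simply because both proteins contain a cluster.

Open your saved spectra and calculate (A410/A280 of variant)/(A410/A280 of wild type) at each stage, using preparations with equal air exposure and desalting after reconstitution. A value that starts low and climbs toward one suggests that you have refilled your control.

Next, build the remaining singles, the three doubles and the triple, and look for a stepwise decline in absorbance and activity. Some enzymes do lose everything with one substitution, but you have to establish that for yours. Put the triple through the same reconstitution, measure its iron and sulfide, and check its fold by circular dichroism, since misfolding could also weaken RNA binding.

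If it is folded and cluster-free, use it for the anaerobic titrations. Then report the ratio of dissociation constants with a confidence interval from independent preparations.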